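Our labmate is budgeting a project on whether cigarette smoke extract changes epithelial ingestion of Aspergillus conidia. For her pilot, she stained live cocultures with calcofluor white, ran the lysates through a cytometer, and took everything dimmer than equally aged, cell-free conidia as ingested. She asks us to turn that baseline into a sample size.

The baseline needs remeasuring before any power calculation. Epithelial coculture can leave external conidia dim, which cell-free controls cannot reveal, so her estimate may be several times too high. How much this varies among cell lines is uncertain.

She should rerun the pilot with prelabeled conidia, fix it, and mark membranes for 30 minutes with fluorescent wheat germ agglutinin at 5 µg/mL. In confocal z-stacks spanning whole cells, only conidia enclosed in three dimensions count as internal. The sample size should rest on 100 × internal / (internal + surface-bound) and its variation between independent experiments.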